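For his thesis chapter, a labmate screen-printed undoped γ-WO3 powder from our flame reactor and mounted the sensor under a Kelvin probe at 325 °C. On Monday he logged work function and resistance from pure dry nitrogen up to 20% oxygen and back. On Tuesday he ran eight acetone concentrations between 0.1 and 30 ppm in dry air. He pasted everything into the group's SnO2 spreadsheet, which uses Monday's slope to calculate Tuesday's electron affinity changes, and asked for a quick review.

The spreadsheet assumes that dry oxygen changes nothing except band bending. That is reasonable for SnO2, but flame-made, undoped γ-WO3 can produce a resistance–work function curve that reverses direction. One tentative explanation is that adsorbed O2 molecules shift the surface dipole without a matching resistance change. The spreadsheet will return a slope anyway, and even the sign of the resulting affinity change may depend on which rows he includes.

This behavior is not widely established, so his own film must decide. After verifying the rig with SnO2, he should plot Monday's R and φ individually against oxygen. Both must rise reversibly, with ln R linear in φ. If they do not, Monday belongs in the chapter as unfitted data.

Tuesday can still carry the argument. He should fit it alone to ln(R/R_air) = Δφ/(mkT). A good line with m around one is compatible with depletion control, whereas m far below one suggests that band bending is insufficient.

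The affinity column, Δχ = Δφ − m_ref·kT·ln(R/R_air), requires an independently validated m_ref and an unchanged bulk. Reusing Tuesday's m would give roughly zero by construction. Without such a reference, he should tabulate a range over plausible slopes.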